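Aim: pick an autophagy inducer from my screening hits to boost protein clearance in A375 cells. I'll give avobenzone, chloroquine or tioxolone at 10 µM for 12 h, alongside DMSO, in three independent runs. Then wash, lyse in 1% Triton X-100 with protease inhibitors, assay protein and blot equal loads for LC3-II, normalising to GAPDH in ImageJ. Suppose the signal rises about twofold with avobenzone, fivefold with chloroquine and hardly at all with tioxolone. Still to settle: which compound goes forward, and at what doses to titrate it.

Imagine that you advance the strongest hit and protein clearance gets worse, despite clean vehicle lanes, even GAPDH and three agreeing runs. What those controls cannot see is why LC3-II accumulated. It is made as autophagosomes form and destroyed in lysosomes, so both increased formation and blocked disposal raise it.

Here that is the expected explanation for your biggest signal. Chloroquine is a weak base that accumulates in lysosomes and impairs autophagic degradation, and 10 µM for 12 hours can readily account for a fivefold rise. Ranking by band intensity would select a clearance inhibitor. Avobenzone's twofold rise could reflect either induction or a partial block. Tioxolone could be inactive, although faster formation and disposal together can leave the level nearly unchanged.

Drop chloroquine as a candidate and keep it as a blockade control. Avobenzone is the provisional lead, but choosing it requires a flux test. Repeat DMSO, avobenzone and tioxolone with and without saturating bafilomycin A1, around 100 nM for the last 2–4 hours, and include Torin 1 as a positive control. An inducer should raise LC3-II above bafilomycin alone and enlarge the difference between the plus and minus bafilomycin lanes, whereas a blocker should shrink that difference.

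If avobenzone passes, titrate it at roughly 1, 2.5, 5, 10 and 20 µM with matched DMSO, protecting it from light and watching viability and precipitation. Choose the lowest dose that increases both flux and clearance of your target protein. If neither compound passes, return to the screening hits.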